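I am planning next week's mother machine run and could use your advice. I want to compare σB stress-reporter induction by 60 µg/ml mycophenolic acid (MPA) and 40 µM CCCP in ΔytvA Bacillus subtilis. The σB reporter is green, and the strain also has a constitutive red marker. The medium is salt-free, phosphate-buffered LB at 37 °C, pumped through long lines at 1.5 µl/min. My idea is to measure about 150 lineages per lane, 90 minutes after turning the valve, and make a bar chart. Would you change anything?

A shared endpoint is the usual first choice, but yours would miss most of the MPA response. Under your conditions, MPA takes about three hours to reach half-maximum and then remains elevated. CCCP is roughly ten times quicker, getting halfway within half an hour, and its signal is transient. More lineages will not fix that mismatch. Use next week's run to set a separate scoring time for each drug.

1. Send dye through the lines. At your flow rate the delay can approach an hour, so measure all times from arrival at the cells.
2. Allow 10–12 hours of drug-free growth to establish exponential phase.
3. Run MPA, CCCP and matched DMSO lanes together. Capture both colours every 10 minutes for 10 hours or more, and track elongation.
4. Remove dying and crowded lineages. Expect this to clear false single-cell peaks while hardly moving the means.
5. Score CCCP at the early peak of its population average.
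6. Score MPA where its average flattens. As a first rule to try, calculate (signal − baseline)/(maximum − baseline) and average four to six frames once it stays above 0.9. I would guess six to eight hours, but keep imaging if the trace is still heading upward.
7. If elongation drops or the red marker brightens, correct for reduced dilution, since slower growth lets fluorescent protein build up. For a stable protein, production is approximately dC/dt + µC, where C is mean fluorescence intensity and µ is the specific growth rate. Also run a ΔrsbP strain, which lacks the energy-stress input to σB. Any increase remaining there has a different origin.

If neither drug responds, check the doses and delivery. Repeat the time course whenever you change dose, strain, medium or device. For this figure, plot the CCCP peak beside the MPA plateau, and label each bar with its time since arrival.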